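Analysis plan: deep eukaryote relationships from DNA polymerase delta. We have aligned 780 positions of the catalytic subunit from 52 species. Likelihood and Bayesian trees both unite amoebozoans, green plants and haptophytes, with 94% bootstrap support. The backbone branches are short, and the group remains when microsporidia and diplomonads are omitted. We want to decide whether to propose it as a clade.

Omitting the extreme taxa is insufficient. Moderately fast lineages can still attract each other, leaving slow ones grouped by ancestral residues. Our main test will be whether divergence alone predicts membership.

1. Screen each sequence's composition against the mean by chi-square, which addresses compositional bias only.
2. Count unique substitutions at columns invariant in all but one or two sequences, accepting two changes only if clearly independent.
3. Generate 100 random sequences of 780 residues with average composition. Add each separately, run parsimony with 20 random addition orders, and record attachments, including stems.
4. Remove whatever attracts at least 5%, a heuristic cutoff, and repeat for about four rounds to expose moderate divergence. Compare ranks as taxa dwindle.
5. Repeat both measures with each remaining lineage's slowest member, counting only single substitutions and retaining a few outside taxa. Compare reestimated terminal branches with internodes, and map functional differences.

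If our three lineages consistently rank slowest, or function predicts their grouping, we will report it as indistinguishable from artifact, though not disproved. If it cuts across these patterns and survives model and sampling checks, we will accept it provisionally and seek corroboration from other genes.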